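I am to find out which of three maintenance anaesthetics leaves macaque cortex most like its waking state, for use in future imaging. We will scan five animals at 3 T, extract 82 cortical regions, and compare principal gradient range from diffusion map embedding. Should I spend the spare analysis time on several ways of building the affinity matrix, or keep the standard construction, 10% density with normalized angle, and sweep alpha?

We will pick a drug because it shows little difference, and that difference will be measured after the data have been pruned and rescaled. Whenever processing removes some of what distinguishes two conditions, their resemblance may belong to the processing.

Here each region would keep about eight connections, losing weaker ones that may change with state. Normalized angle then turns similarities of 0 and 0.5 into 0.5 and 0.67. This loss of contrast is probably why the standard settings can miss anaesthetic contraction, though the explanation is untested. I could end up recommending a drug as wake-like when it narrows the gradient considerably.

The limited macaque evidence says that a cosine kernel, or 50–90% density, can reveal contraction that the defaults miss, whereas alpha changes little. An alpha sweep could give me the same miss repeatedly and make it look robust.

So the time goes to the affinity matrix. Before comparing drugs, I will record cosine, 10% density and alpha 0.5 as primary, with normalized angle at 10%, 50% and 90% alongside. I will check that every graph is connected, and raise density for all scans if any fragments. Each drug will be compared with wakefulness under identical settings, and my recommendation will list standardized effect sizes for all four variants.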